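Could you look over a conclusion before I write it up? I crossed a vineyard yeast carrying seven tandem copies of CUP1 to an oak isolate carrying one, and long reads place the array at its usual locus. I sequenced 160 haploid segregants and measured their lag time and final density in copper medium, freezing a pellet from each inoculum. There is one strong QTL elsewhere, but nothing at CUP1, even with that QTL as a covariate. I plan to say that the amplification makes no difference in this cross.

So far you can say only that you detected no haplotype effect. Your markers identify which parent supplied the region, but an array can shrink or expand between unchanged markers, even at a confirmed native locus. The essential job is to count copies in all 160 segregants and test those counts within each genotype at your strong QTL.

1. For each segregant, divide mean deduplicated depth across the repeat unit by depth in single-copy flanks. If your reference contains several units, sum their depths and retain multiply mapping reads. If you sequenced different cultures from those assayed, run quantitative PCR on the pellets.

2. Plot counts by flanking haplotype. Calculate f as the difference between the class means divided by six, the parental difference. With a linear effect, a scan needs roughly 1/f² times as many segregants. Depth gives only a culture average, so also look for varying lengths in parental reads spanning the array and among sister clones.

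3. Tabulate counts against the QTL allele, and make sure every available combination is phenotyped. Flag the sparse ones.

4. Fit trait = a + b × copies + c × allele + d × copies × allele, coding the allele 0 or 1. Report b and b + d with confidence intervals. Analyze lag and density separately, since they may respond in different backgrounds. Refit with copies as categories to detect a plateau.

5. Repeat this among segregants with vineyard flanks. A slope that persists points to dosage over neighboring variants.

6. Confirm with otherwise identical clones of different counts, including a single-copy clone in the responsive background. Recount them during the assay.

Call the effect small only if these tests exclude one you would care about. There is too little evidence to predict how much a given array changes in a cross. If step 2 shows sevens and ones just where expected, your scan was a fair test of the average effect.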